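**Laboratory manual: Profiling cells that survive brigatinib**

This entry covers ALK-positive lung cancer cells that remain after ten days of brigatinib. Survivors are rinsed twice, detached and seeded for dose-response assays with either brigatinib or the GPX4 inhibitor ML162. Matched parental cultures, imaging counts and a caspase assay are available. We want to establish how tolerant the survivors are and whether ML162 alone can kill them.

Verify ALK activity during the assay, because inhibition can continue in drug-free medium. Inhibited vehicle wells can exaggerate tolerance, and ML162 "alone" may act as a combination. The evidence is narrow and concerns alectinib, so these steps are precautions for brigatinib.

1. **Pilot the duration in parental cells.** Growth inhibition can develop slowly. If it falls short of 50%, lengthen the assay or report IC30.
2. **Follow the washout.** Collect lysates on days 0, 1, 3, 7 and 15, and at dosing and readout. Rinse and replate exactly as for the assay, so that the samples represent its wells.
3. **Measure ALK itself.** This is the decisive step. Blot phosphorylated and total ALK beside untreated parental cells and persisters kept on brigatinib. Bypass signalling through EGFR/HER3 makes phospho-ERK and phospho-AKT unsuitable substitutes.
4. **Calculate recovery.** For the phospho/total ratio r, use (r_washout − r_on-drug)/(r_parental − r_on-drug). Values near zero mean continued suppression, and values near one mean parental activity.
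5. **Assay four populations.** Use parental cells, persisters on drug, freshly washed persisters and persisters whose ALK has just recovered. Avoid an arbitrary long rest, because tolerance reverses off drug.
6. **Count at time zero.** Report change from that count beside vehicle-normalised viability, so that stalled controls are visible. Growth-rate correction cannot repair an inhibited control.
7. **Test ML162 with and without brigatinib after recovery.** Killing without brigatinib supports independence from ALK inhibition.
8. **Confirm tolerance at the same time.** Repeat the brigatinib titration and corroborate it with caspase activity normalised to viability, which allows for differing cell numbers. If tolerance and ML162 sensitivity have both faded, record the question as unresolved.
9. **Match the claim to the blot.** Reserve "without concurrent ALK inhibition" for verified ALK activity. Otherwise, report sensitivity in inhibitor-free medium, state the interval since washout and note that ALK may have remained suppressed.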